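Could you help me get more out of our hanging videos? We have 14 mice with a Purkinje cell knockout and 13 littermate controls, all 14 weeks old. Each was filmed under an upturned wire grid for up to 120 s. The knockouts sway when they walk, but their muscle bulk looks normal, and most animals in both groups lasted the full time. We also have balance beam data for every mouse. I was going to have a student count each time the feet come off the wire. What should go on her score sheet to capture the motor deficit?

Give her separate columns, because a single fault count could make your controls look worse. Healthy mice climb around and sometimes hang by their forepaws, probably because they can spare the support. Ataxic mice tend to keep their hindpaws anchored and stop briefly.

With genotypes concealed, have her record the following.

1. Count hindlimb releases, where the hindpaws come off while the forepaws hold. Provisionally read more as better, and keep them out of any error total.
2. Count and time motionless episodes, reading more as worse. Pauses may average under 3 s, so try a 1 s minimum and settle it on coded pilot clips.
3. Tally missed grasps and grip loss ending directly in a fall separately.
4. Log forelimb releases without assigning a direction.
5. Note latency and who reaches 120 s, although lasting that long does not establish normal function.

If hang times differ, divide counts and immobile time by seconds hanging.

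The evidence for this reading is narrow, so run Spearman correlations against your beam results within each genotype. If releases go with more slips or early falls, reconsider them as failures.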